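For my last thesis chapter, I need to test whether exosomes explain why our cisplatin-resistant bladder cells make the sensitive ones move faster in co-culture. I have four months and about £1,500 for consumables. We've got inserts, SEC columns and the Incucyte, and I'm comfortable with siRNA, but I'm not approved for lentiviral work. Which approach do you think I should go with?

I'd use depletion and add-back. Compare resistant-cell conditioned medium, the same medium depleted of EVs (100,000 g overnight, or 100 kDa filtration, which also removes large proteins), and depleted medium with SEC-purified EVs restored. Include sensitive-cell EVs, SEC protein fractions and unconditioned medium. Loss and rescue would implicate EVs.

Collect without cisplatin, and run 24-hour Incucyte scratches in 1% EV-depleted serum, using three independent preps and checking proliferation.

Spend the first fortnight confirming that conditioned medium reproduces the effect. If only inserts work, make RAB27A knockdown in the donors your main approach, with two siRNAs and a non-targeting control. Otherwise, add it in month three as support, since it also alters soluble secretion. Allow roughly £500 each for siRNA, EV characterisation and culture supplies.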